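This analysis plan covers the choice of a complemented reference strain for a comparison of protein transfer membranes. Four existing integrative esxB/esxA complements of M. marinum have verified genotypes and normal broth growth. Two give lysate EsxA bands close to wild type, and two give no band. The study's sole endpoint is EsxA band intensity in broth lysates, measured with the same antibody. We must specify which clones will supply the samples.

Most people would pick the clones with clear bands, and that is the right choice here. Selecting by blot causes trouble when the goal is intracellular growth, because a correct complement may make enough EsxA to grow like wild type while remaining below detection. Our endpoint is the band itself, so protein that cannot be detected cannot serve the purpose.

We will use both clones with strong signals. We will prepare lysates from three independent cultures of each and include wild type and the deletion mutant to confirm the identity of the band. A dilution series will establish the range in which signal is proportional to loading. Equal portions of each lysate will then be run and transferred to each membrane, with antibody conditions and exposure held constant. We will compare background-subtracted intensities within each lysate and report the variation between cultures.

The other two clones will be recorded as unsuitable for this comparison. That label makes no prediction about their growth in host cells.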